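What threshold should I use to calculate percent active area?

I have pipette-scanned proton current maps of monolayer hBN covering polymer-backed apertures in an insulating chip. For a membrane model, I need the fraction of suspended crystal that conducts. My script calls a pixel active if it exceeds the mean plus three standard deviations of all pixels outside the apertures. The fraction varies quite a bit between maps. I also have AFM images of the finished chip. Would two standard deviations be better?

Rebuild your blank from flat supported pixels, away from wrinkles and rims, before changing the multiplier. Wrinkles that reach a polymer-backed aperture can carry real proton current over intact substrate, probably through water beneath them. Including them raises both the mean and standard deviation, so your active fraction can come out too low.

Overlay current on the AFM images and trace ridges to apertures, including those outside each scan. This route has rarely been documented, so check the match. Report connected lines separately, investigate unconnected activity for leakage, then recalculate your threshold and fraction.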